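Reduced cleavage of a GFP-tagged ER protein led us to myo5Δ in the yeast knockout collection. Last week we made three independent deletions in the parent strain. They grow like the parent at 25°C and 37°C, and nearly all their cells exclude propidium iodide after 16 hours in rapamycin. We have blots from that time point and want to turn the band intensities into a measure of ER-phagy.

GFP resists vacuolar proteases, while the ER protein fused to it is degraded. Each reporter molecule delivered to the vacuole therefore leaves the fused band and joins the free band. If the background-subtracted intensities are F for free GFP and U for the fusion, total reporter is proportional to F + U, and the processed fraction is F/(F + U). Loading cancels because both bands share a lane.

This reasoning requires living cells. It breaks down when a library strain owes its health to a suppressor and the fresh knockout dies during treatment, as is expected with severe actin-patch defects. Such cases need acute depletion and an early readout. Here, survival was measured in newly made knockouts at the actual endpoint, so the 16-hour blots can be used as they are.

Calculate F/(F + U) from unsaturated exposures, divide by the wild-type value on the same blot, and report the mean and spread across the three isolates. A ratio reliably below one indicates reduced ER-phagy. Confirm normal GFP-Atg8 cleavage before calling the defect selective.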